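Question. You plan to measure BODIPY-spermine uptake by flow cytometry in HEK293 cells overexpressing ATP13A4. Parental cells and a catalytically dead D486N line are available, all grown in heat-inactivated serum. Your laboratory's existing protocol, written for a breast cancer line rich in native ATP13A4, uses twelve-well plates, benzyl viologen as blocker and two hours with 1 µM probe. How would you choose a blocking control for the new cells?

Model answer. Borrowing the existing blocker would mean trusting a drug in one cell type because of its effect in another. When a process has several steps, a fall in its output does not reveal which step a drug hits. Cells that reach the same end by another route may escape inhibition, even though they share the protein of interest.

Polyamines are thought to be endocytosed and then pumped into the cytosol, and benzyl viologen may act on an early, cell-specific step, though this is unproven. If HEK293 cells escape it, treated and vehicle samples will look alike, and an active transporter will be scored as idle.

Such a failure is known in breast cells. Benzyl viologen lowers native uptake in a cancer line, yet leaves uptake unchanged in non-tumorigenic epithelial cells overexpressing ATP13A4. The competing substrate methylglyoxal bis(guanylhydrazone), or MGBG, reduces both, so it is my first choice, subject to a pilot in HEK293.

I would give all three lines vehicle, 10 µM MGBG for 30 minutes, or 1 mM benzyl viologen for 90 minutes before adding probe, and check viability. I would adopt MGBG if it narrows the gap between wild-type and D486N fluorescence without harming viability.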